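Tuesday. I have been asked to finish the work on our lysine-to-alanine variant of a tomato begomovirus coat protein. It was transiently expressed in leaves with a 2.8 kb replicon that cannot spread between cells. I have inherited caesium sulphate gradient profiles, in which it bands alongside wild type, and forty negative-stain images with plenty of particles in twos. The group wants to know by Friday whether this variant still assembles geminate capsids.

Particles in twos can arise by two routes with DNA this long. In a geminate, 110 subunits form two fused shells, each missing a pentamer where they meet. In a double, two separate isometric shells lie together, probably held by shared DNA. A protein with a useless interface can still make plenty of doubles, so counting pairs could give me entirely the wrong answer. The gradient cannot decide it, because density mostly reflects the protein-to-DNA ratio.

First I need wild type from the same expression system at each DNA length, with replicons that express no coat protein. Virions from infected plants would be an unfair standard, since even wild type makes doubles and singles when expressed separately. Handling must match too, as doubles seem to come apart easily.

Most of my effort belongs on the junctions. A straight line across the particle's full width means geminate (G). Two rounded outlines without that line mean double (D). I will fix these criteria on wild-type images, then score blind, keeping singles (I) and ambiguous particles in their own columns.

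I will report G/(G + D + I) and G/(G + D). If I find no geminates among n particles, my approximate 95% upper limit is 3/n. The scheme is unvalidated, so I will see whether a second scorer agrees.

If the junctions are blurry, I will compare two-dimensional class averages with a known geminate structure. Elongated particles tend to lie flat in stain, so three-dimensional confirmation may take cryo-EM.

I also want a half-length DNA cross-check, which suits a begomovirus but may not work in other genera. Only singles there, while wild type makes geminates, would suggest a defect.

If the variant gives just doubles and singles and the control gives geminates, it builds shells but fails at the interface. Geminates at wild-type frequency would mean the change is tolerated. Until then, my slide says "paired particles".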